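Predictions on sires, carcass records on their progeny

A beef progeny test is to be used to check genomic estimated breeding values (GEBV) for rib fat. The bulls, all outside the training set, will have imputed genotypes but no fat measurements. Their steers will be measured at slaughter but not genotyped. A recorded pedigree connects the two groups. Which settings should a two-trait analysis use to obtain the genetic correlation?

Leave the GEBV residual variance free and omit the residual covariance. These are separate decisions. The covariance drops out because no animal has both records. The variance stays because GEBV heritability in beef cattle with imputed genotypes and recorded ancestry can be estimated as low as about 0.4. A residual fixed near zero imposes a value of 1 regardless of the data.

1. Exclude bulls whose genotypes disagree with the pedigree, and trace at least three ancestral generations where possible.
2. Pre-adjust rib fat and remove contemporary groups of one.
3. Fit a mean for GEBV and contemporary group for rib fat.
4. Estimate five components by bivariate REML: two additive variances, their covariance and two residual variances.
5. Calculate GEBV heritability as its additive variance over its additive plus residual variance.

If the result falls clearly short of 1, review parentage, sample identity, imputation and relationships among the bulls before assigning a cause. With loosely related bulls, the residual could be taking up true genetic variance.

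Use the five-component fit for the progeny test report, listing GEBV heritability, the genetic correlation and both standard errors.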